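Anyone preparing sequencing libraries would assume that USER II, an enzyme mix that opens hairpin adapters in ligation buffer, will also open them in a finished, heat-inactivated ligation. It cuts little until the DNA is column-purified, probably because something unidentified carries over.

Similarly, DNA from sheep nasal swabs can hamper PCR for a respiratory bacterium so badly that a tenfold dilution reveals more carriers. Background DNA is possibly responsible. In both cases, a sound enzyme is defeated by the sample.

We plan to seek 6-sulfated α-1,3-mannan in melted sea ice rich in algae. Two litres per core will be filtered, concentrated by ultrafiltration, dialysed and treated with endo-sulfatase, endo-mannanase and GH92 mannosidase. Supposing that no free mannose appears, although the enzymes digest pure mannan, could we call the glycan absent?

Here too, enzymes proven in clean liquid meet a mixture whose other ingredients can stifle them. The concentrate corresponds to the ligation or swab extract, and its retained polymers might make mannan-rich ice look empty.

The result would be inconclusive. Diatom exudate can stop these enzymes completely until the mannan is enriched by anion exchange; meltwater needs testing. Dilution is not an established cure here, so collect salt steps from an anion exchanger, find mannose-rich fractions by acid hydrolysis, then desalt and digest. Add an exo-acting sulfatase, because the product is otherwise mostly mannose-6-sulfate. Report "not detected" only if added mannan gives the same gain in those fractions as in buffer.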